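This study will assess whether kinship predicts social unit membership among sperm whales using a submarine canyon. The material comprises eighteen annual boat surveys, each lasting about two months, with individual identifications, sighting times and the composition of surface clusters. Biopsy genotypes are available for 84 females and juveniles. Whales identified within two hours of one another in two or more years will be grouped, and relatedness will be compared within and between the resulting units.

Membership will be finalised only after annual review, because accumulated links can unite formerly independent units without leaving a telltale single bridge. For adequately sampled years, we will calculate 2x/(a+b) from days clustered together (x) and each whale's days identified (a, b). Subsets indicated by eigenvector-based modularity above approximately 0.3 will be tracked across surveys. Those shifting durably from separation to near-continuous association will remain distinct units, with merger timing reported. Fluctuating subsets will be modules of one unit. As this criterion is unvalidated, kinship tests will use both combined and divided memberships.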